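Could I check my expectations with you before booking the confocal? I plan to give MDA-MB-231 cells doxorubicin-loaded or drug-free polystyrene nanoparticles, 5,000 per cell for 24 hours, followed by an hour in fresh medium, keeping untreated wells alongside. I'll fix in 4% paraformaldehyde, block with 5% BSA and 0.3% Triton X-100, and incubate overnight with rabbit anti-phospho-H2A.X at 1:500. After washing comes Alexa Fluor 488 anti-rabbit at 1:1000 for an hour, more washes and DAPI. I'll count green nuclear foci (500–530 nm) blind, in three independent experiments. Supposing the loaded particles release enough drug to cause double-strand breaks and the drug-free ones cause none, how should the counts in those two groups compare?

I start with what could make a green nuclear spot other than phosphorylated H2A.X. The secondary antibody might stick to particles, since polystyrene adsorbs protein. But these particles will already be coated with protein from the culture and then blocked with 5% BSA, and the secondary is dilute and washed out. They should also remain mostly in cytoplasmic vesicles, which confocal sections and a DAPI mask separate from the nucleus. To create a false difference, binding would have to favour loaded particles and yield several apparently intranuclear spots per cell. That seems unlikely, and a loaded-particle well without primary antibody would reveal it.

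Then I consider doxorubicin itself, which is excited at 488 nm and accumulates in nuclei. Its emission lies mainly around 560–600 nm, so little enters a 500–530 nm window. Released drug would also give fairly diffuse nuclear fluorescence, while drug still on particles would be mainly cytoplasmic. I would expect at most a slight background beneath much brighter Alexa Fluor 488 foci.

Could the hour in fresh medium erase the signal? That would require nearly all the foci to resolve, whereas they typically persist for hours, and internalised particles can keep supplying drug. After 24 hours of exposure, I think crowded or merging foci are more plausible than vanished ones. That would understate the increase without reversing it, provided uniformly bright nuclei are recorded separately and not scored as zero.

I would expect clearly more foci per nucleus, and more foci-positive cells, with the doxorubicin-loaded particles. The drug-free group should resemble the untreated wells, with a low but nonzero count because MDA-MB-231 cells have some endogenous damage and replication-associated foci. The plan is suitable for showing that difference, so I would book the confocal.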